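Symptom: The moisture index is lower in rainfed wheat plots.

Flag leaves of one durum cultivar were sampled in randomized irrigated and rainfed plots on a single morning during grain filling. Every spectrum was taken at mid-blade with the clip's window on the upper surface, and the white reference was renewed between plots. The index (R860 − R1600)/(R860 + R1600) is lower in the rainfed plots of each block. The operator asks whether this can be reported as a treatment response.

Yes, it can. This index misleads when leaf faces are mixed, because wheat's lower face reflects more near-infrared and less 1600 nm light, and so reads wetter without holding more water. Here every scan came from the upper surface, so a difference between faces cannot explain the gap. Proceed with the ordinary analysis. Average the leaves within each plot, fit treatment and block, and report the index difference with its confidence interval. Read it as consistent with less leaf water in the rainfed plots, and state the surface measured.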